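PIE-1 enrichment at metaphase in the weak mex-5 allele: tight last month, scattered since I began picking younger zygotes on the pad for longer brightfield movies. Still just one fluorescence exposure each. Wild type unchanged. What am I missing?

You've probably changed how much of polarization happens on the pad. Younger zygotes now establish polarity under the coverslip, and mild compression that wild type absorbs could tip embryos with little MEX-5 activity to spare, though that needs testing for your allele. With one exposure, bleaching isn't the explanation.

First, plot enrichment against time from mounting to metaphase in your existing movies. If the late-mounted embryos match last month's values, consider these causes, likeliest first.

1. The younger embryos are being squeezed while polarizing. Let them polarize in the mother, and for both genotypes accept only those at pronuclear migration or later when the coverslip lands. Two visible pronuclei aren't enough, and don't wait for younger ones to mature on the pad. The youngest also risk osmotic stress, since the eggshell and permeability barrier aren't complete until around the end of meiosis II. Look for swelling, shrinkage or extra flattening. For early movies, switch to Shelton's growth medium with spacer beads thicker than the embryo (about 30 µm) or a hanging drop, and check that enrichment matches late-mounted embryos.

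2. The slide is warming during the longer movies. Weak alleles are often temperature sensitive, and a shorter interval from pronuclear meeting to metaphase would be the clue. Measure at the slide, hold it at 20°C or your usual temperature, and shutter the lamp between frames.

3. The mount is drying or running short of oxygen. Suspect this if the outliers develop slowly or sit near pad edges or debris. Use fresh pads, remove carcasses and bacteria, and seal with Vaseline, leaving some air around the pad.

To separate them, run three mutant groups of about ten in one session, with a few wild types alongside. Mount one at pronuclear migration or later, mount one young and film it, and mount one young but leave the lamp off apart from brief staging checks. Scatter in both young groups implicates the mount, while scatter only in the filmed group implicates the lamp. If all three scatter, check maternal age and the incubator, then thaw fresh stock.

Take the exposure at a fixed interval after nuclear envelope breakdown, because a weak gradient may still be developing or may fade during mitosis. If gentler mounting doesn't help, measure PIE-1 in late-mounted embryos and collect the early movies separately in utero.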